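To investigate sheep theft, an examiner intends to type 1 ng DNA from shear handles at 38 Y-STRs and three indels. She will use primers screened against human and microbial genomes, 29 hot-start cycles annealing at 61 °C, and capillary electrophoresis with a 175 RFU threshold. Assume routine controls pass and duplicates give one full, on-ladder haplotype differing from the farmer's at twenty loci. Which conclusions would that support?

The handles differ from the farmer's reference sample in probably carrying sheep DNA, wool grease and soil, and the primer screen didn't cover sheep. Clean controls wouldn't reveal animal cross-amplification, so it is worth considering. However, sheep are distant enough from us that few human Y primer pairs should work at 61 °C. Animal or microbial DNA might give an occasional reproducible peak, but to explain this result it would have to give correctly sized alleles in the right dyes across the panel. Stray products on top of the farmer's DNA would add peaks, rather than replace his alleles at twenty loci.

Touch DNA can also be more degraded or inhibited than a reference, but that causes weak peaks and dropout. A full profile reproduced from 1 ng argues against either mattering here, and neither would create twenty consistent differences.

The result therefore supports human male DNA on the handles, with one detectable Y haplotype. The farmer is excluded as its source, as are his close biological paternal-line relatives, since twenty differences far exceed mutation over a few generations. It doesn't show that he never held the shears, or rule out female or trace male contributors. The examiner can compare the haplotype with suspects, and a match, weighed against a suitable population database, would include a man along with his paternal relatives. It would not establish when or how the DNA arrived, or that he stole the sheep.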